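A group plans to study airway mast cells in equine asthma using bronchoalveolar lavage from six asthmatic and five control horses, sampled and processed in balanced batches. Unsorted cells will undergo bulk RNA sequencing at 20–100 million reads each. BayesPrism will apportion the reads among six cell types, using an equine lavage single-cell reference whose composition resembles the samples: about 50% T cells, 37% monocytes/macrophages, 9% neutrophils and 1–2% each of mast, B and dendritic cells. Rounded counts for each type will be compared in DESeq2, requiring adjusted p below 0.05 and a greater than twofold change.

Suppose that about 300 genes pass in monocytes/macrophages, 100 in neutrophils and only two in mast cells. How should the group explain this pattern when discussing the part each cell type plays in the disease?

It is tempting to read 300, 100 and two as a ranking of involvement, so I first ask whether each cell type had the same chance of producing hits. Balanced batches and identical thresholds don't ensure that.

Mast cells at 1–2% would supply very roughly 0.2–2 million reads, against tens of times more for macrophages. Those reads also aren't observed separately. If mast cells supply 1% of a shared gene's transcripts, a fourfold increase in them raises the bulk count by only 3%, well within variation among eleven horses. BayesPrism has little basis for identifying the source, so it allocates the extra reads largely according to the reference and estimated fractions, mostly to abundant cells. Only genes dominated by mast cells, such as tryptase, remain readily testable, and even their changes can be partly absorbed into the estimated mast cell fraction.

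Would using one reference for both groups cancel this error? It wouldn't, because the disease difference itself is being diluted and reassigned. DESeq2 then treats the inferred counts as measurements. The neutrophil list also needs care, since neutrophil numbers rise in asthma and imperfect allocation can turn that into apparent regulation.

I would explain the pattern as largely tracking each type's RNA contribution and hence detectability. The macrophage and neutrophil genes are candidates with provisional cellular assignments, while two mast cell hits say almost nothing about whether those cells are altered or important. Adding simulated mast cell changes to the bulk data would show the sensitivity, but assessing their role needs sorted mast cells or enriched single-cell sequencing, compared by horse.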